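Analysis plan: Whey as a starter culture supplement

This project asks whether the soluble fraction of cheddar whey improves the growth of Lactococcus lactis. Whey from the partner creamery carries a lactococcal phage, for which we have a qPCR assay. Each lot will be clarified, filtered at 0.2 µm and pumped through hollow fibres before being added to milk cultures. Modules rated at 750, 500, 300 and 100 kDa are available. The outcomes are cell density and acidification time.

Membrane selection will precede the growth analysis and will depend on whether the permeate infects the starter. We will not infer clearance from phage dimensions, since ratings are nominal and pores vary. Even 95% removal is just 1.3 logs, and the remaining phage could multiply and ruin a culture as thoroughly as untreated whey.

We will pass 10 ml through the modules in descending order, concentrating tenfold at each stage, sampling the permeate and sending the rest onward. Fractions will be restored to their starting volume with sterile buffer. From qPCR, we will report log10(feed concentration/permeate concentration) and the dose per culture, calculated as concentration times volume added.

The deciding test will expose the susceptible starter to each fraction, feed or buffer, with plaque formation and lysis as outcomes. We will adopt the largest cutoff whose permeate shows no infectivity, then confirm it on whey filtered directly, because downstream modules receive depleted feed. Failing lots will be refiltered and retested.

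No cutoff has been validated for this phage. Negative results will be reported with their detection limits.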